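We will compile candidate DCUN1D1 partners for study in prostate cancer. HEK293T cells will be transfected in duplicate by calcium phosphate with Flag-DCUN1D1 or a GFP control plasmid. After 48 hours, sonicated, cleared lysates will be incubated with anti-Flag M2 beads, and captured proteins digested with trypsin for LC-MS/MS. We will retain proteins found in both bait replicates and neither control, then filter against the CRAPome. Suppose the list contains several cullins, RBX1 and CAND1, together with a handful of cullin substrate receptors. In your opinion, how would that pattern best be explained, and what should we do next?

I start with the bait as it is made. Abundant Flag-DCUN1D1 meets the cell's own cullins, and its C-terminal PONY domain binds them as part of its normal job of promoting neddylation. Could overexpression in HEK293T cells create partners that it never meets in prostate cancer? To overturn the reading, the cullin association itself would have to be artificial. That is very unlikely for established partners in machinery expressed across cell types, although the proportions and the particular receptors may differ.

Next I follow the complexes into the lysate. Sonication mixes compartments, insoluble material stays in the pellet, and the COP9 signalosome can remove NEDD8 while CAND1 exchanges receptors. Washing then loses fleeting partners such as the NEDD8 E2, UBE2M. After digestion, small or scarce proteins give few peptides, and requiring both replicates drops more. These steps could reshape the receptor list and make absences uninformative, but they would hardly manufacture a coherent cullin module.

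Finally I ask what else arrives at the mass spectrometer. Bead and antibody binders should largely appear in the GFP control or the CRAPome. For background to explain this result, several related proteins would have to stick only when their known partner was present, which is far less plausible than specific capture.

I read the pattern as DCUN1D1 recovering cullin–RING ligase complexes, as expected of a neddylation co-E3. The cullins bind it directly, while RBX1, CAND1 and the receptors mostly come along on them. CAND1 and receptors largely compete for a cullin, so I picture a mixture of complexes, with no implication that the receptors are DCUN1D1 substrates. Next I would confirm selected partners by endogenous co-immunoprecipitation in prostate cancer cells, using a cullin-binding-defective DAD-patch mutant to test which depend on cullins. I would then deplete and rescue DCUN1D1 and measure cullin neddylation and substrate levels, using MLN4924 as a positive control for loss of neddylation.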